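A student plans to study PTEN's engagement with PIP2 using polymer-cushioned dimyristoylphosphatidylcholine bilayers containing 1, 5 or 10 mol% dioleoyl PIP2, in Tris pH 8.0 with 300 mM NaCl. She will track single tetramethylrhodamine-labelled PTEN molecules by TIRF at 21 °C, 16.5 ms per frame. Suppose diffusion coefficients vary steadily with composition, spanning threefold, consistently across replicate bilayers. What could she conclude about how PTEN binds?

She could conclude that the mobility of bound PTEN depends on bilayer composition, but the trend alone would not tell her how PTEN binds or how many PIP2 molecules it engages.

To read diffusion as a measure of binding, she needs the membrane's own fluidity to stay about constant. That would be reasonable for a host lipid far above its melting transition. Dimyristoylphosphatidylcholine, however, melts at about 24 °C, so at 21 °C it is gel-like or within its transition, where mobility is very sensitive to composition. Dioleoyl chains pack poorly among saturated ones, and raising their share from 1 to 10 mol% will lower and broaden the transition, probably increasing the fraction of fluid membrane. Lipid diffusion differs by at least an order of magnitude between gel and fluid phases, so partial melting could easily give a threefold change with no change in binding.

If PTEN speeds up with more PIP2, fluidisation is the simplest explanation. If it slows, additional PIP2 contacts are plausible, but so is confinement in PIP2-rich domains surrounded by gel. Agreement between replicates cannot separate these, because the phase behaviour would repeat too.

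She should repeat the series in dioleoylphosphatidylcholine, or well above the transition, and track a fluorescent lipid at each composition. If PTEN slows relative to that lipid as PIP2 rises, she would have evidence for more extensive engagement with the membrane.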